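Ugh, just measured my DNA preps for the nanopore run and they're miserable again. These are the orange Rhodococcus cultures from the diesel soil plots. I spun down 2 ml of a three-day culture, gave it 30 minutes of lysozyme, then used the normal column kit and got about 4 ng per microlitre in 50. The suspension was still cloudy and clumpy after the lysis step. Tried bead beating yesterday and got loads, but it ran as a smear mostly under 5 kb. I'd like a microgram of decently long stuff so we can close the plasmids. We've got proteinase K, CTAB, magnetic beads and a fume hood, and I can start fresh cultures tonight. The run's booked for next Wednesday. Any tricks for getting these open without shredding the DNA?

I'd weaken the wall while the cells grow, harvest them young, and swap the column for a gentle CTAB and chloroform prep. The mycolic acid layer keeps lysozyme out, and that cloudy suspension suggests most cells never opened.

Start 20 to 50 ml cultures tonight in LB or TSB with 0.05% Tween 80 to reduce clumping. Once they're visibly growing, add glycine to about 1.5%, then harvest at an OD600 of roughly 0.8 to 1. Keep a flask without glycine in case it stalls them.

Pellet 10 ml, freezing spare pellets, then wash and resuspend thoroughly in 500 microlitres of TE at pH 8 with 20 mg/ml fresh lysozyme. Give it at least two hours at 37°C, or overnight, with RNase A. Add SDS to 1% and proteinase K to 0.5 mg/ml, and incubate at 55°C for one to two hours. It should turn clearer and viscous, which is your sign that it has worked.

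Bring the NaCl to at least 0.7 M before adding CTAB to 1%, since DNA precipitates with CTAB in low salt. Heat at 65°C for ten minutes, then extract twice with chloroform:isoamyl alcohol (24:1) in the hood, mixing by inversion. Precipitate with 0.6 volumes of isopropanol, spool or spin, wash with 70% ethanol, and dissolve overnight in 10 mM Tris. Use wide-bore tips and avoid vortexing after lysis.

Check by Qubit and gel, aiming for at least 20 ng per microlitre in 50, mostly above 20 kb. If A260/230 is well below 2, do a magnetic bead cleanup.

If they still won't open by Monday, bead beat spare pellets for just 5, 10 and 20 seconds at low speed, take the gentlest treatment that yields enough, and remove the shortest fragments with about 0.45 volumes of SPRI beads. Keep the proteinase K step either way, because Rhodococcus often has linear plasmids whose attached terminal proteins can drag them into the interphase during extraction.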